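How specific is a "specific" marker? Ecologists survey the diatom Pseudo-nitzschia with PCR primers meant for that genus alone. In Arctic water, the primers also amplify a different diatom, whose product is a plausible size. Unless products are matched to sequenced references, the survey gains a false species.

Immunologists meet the problem when counting rare innate lymphoid cells with a genetic label called a Rorc reporter. Abundant T cells carry it too, and those showing little of their usual receptor escape exclusion. In both fields, a marker's exclusivity extends only as far as someone has looked.

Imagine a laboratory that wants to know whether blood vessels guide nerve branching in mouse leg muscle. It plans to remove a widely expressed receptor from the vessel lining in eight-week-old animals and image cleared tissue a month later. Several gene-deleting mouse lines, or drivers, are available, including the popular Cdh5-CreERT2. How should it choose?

A driver, like a primer pair or reporter, recognizes a molecular feature wherever it occurs. This one acts in cells making the adhesion protein VE-cadherin. In skin, those include perineurial cells, which sheathe nerves, and receptor loss there can alter branching. Muscle nerves have such sheaths too. Their recombination is only a suspicion here, but it could hand vessels the credit for another tissue's work.

A stray PCR product can be discounted afterward, whereas a stray deletion has already acted, so the survey should come first. Cross each candidate to a sensitive reporter, induce as planned, and stain thick sections for CD31, marking vessels, and neurofilament, marking axons. Look for labeled, CD31-negative sleeves around axon bundles, and choose a line that spares them. If the sheaths express the receptor and lose it, a Cdh5-CreERT2 phenotype implicates Cdh5-expressing cells collectively, until a driver separating sheath from vessel decides between them.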